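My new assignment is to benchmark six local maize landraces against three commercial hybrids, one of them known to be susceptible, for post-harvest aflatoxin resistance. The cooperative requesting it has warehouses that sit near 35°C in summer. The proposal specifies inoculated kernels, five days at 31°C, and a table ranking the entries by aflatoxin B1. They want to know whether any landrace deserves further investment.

Each number in that table will come from a living kernel meeting a fungus at one particular temperature. At 35°C, a landrace that resisted at 31°C can end up level with a susceptible landrace. Whether that goes beyond one accession and isolate, or happens in warehouses, is uncertain, but I can at least check our entries in flasks.

I'll therefore run both temperatures, with three 10 g flasks per entry at each for five days. The kernels must be intact and alive, at 25% moisture, with about 350,000 spores per gram of a local toxigenic isolate. Everything gets a toxin assay, as light sporulation can conceal heavy contamination.

The benchmark needs thought too. A landrace whose resistance has collapsed may still carry somewhat less toxin than the susceptible hybrid, and I could mistake that for success. I'll add a susceptible landrace and show each entry's change between temperatures.

I'll recommend further work only on landraces that hold toxin low at 35°C while both susceptible checks run high.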